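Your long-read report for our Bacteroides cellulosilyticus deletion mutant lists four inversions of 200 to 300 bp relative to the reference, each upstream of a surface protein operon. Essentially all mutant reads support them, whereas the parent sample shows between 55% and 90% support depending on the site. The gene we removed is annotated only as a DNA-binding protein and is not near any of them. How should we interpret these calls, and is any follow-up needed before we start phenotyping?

These are most likely phase-variable promoter switches, which are common in Bacteroides, and the difference probably arose when the mutant was purified from a single colony. The parent is already mixed, and your mutant carries its majority orientation at all four sites, as a randomly picked cell quite plausibly would. An effect of the deleted protein on switching is possible, but one clone cannot show that.

A little follow-up is worthwhile, because different surface proteins could produce phenotypes that you would wrongly attribute to the deletion.

1. Measure orientation at all four sites in six to ten parent colonies and any independent mutants, using orientation-specific qPCR or amplicon sequencing. Similarly uniform parent colonies would support the bottleneck explanation.
2. Passage the mutant and a matching parent colony side by side for about a week. If only the parent becomes mixed again, the gene may affect switching, so test by complementation and check for a recombinase domain. Should it prove to be the recombinase, restoring it on a replicating plasmid and then curing the plasmid may give you mutants locked in other combinations. If neither strain changes, switching is simply slow.
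3. Phenotype against that matched parent, ideally with two independent mutants and a complemented strain. If no parent colony matches, complementation becomes your main control.

You can begin pilot assays now. Start from frozen stocks and save a pellet from each experiment, so you can check orientations if a result surprises you.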